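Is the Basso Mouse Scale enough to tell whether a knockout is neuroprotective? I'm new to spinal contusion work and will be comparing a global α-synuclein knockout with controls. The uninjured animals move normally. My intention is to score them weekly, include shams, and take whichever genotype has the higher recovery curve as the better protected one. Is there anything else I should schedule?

Schedule an acute dopamine agonist challenge, because that curve could give you the opposite of the right answer. These knockouts can finish roughly two points behind while retaining more axons. Injury probably makes stepping depend more on dopamine, uncovering a weakness that shams and activity monitoring will miss.

On days 7 and 14, score both genotypes, give SKF-81297 at 1 mg/kg intraperitoneally, and have the same blinded raters score again 15 minutes later. The drug stimulates D1/D5 receptors directly. Subtract each animal's first score from its second and compare genotypes, noting who reaches plantar stepping (4 or above). Check for general stimulation by timing movement for 10 minutes on and off drug.

If only knockouts improve briefly, with unchanged activity, their circuits probably survive but lack drive. Equal gains suggest nonspecific facilitation, and no gain is inconclusive. Support for this test is still slim, so ideally include randomized vehicle groups and controls with similarly low scores.

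Keep post-drug scores off your recovery curve. Assess protection from axon and neuron counts within about 600 µm of the epicentre, analysed by sex.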